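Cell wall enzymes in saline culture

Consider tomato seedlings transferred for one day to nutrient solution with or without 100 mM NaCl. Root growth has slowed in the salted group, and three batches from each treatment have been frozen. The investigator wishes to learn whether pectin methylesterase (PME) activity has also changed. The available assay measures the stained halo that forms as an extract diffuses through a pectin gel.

A quick comparison on a single plate could wrongly suggest that salt has no effect. Salt appears to stimulate existing PME without increasing its amount, and extraction leaves the wall's ionic environment behind. Three separate measurements are therefore needed.

The decisive one varies the gel. Extract each batch with 500 mM KCl in place of NaCl, and divide it between gels supplemented with water or 100 mM NaCl. Load 5 µg protein per well in equal volumes, with boiled controls on both gels. Incubate overnight at 37°C, stain with ruthenium red, and compare areas within each extract.

Next, compare treated and untreated extracts on unsupplemented gels to measure extractable activity.

Finally, dot-blot wall pectin from both groups, using 5 µg sugar per spot, and probe for de-esterification with 2F4, backed by JIM5.

Larger halos on salted gels, unchanged extractable activity and stronger wall signals support activation, especially if co-treating seedlings with the PME inhibitor epigallocatechin gallate weakens the wall response. The evidence for this mechanism is narrow, so establish tomato's response with a dose series.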